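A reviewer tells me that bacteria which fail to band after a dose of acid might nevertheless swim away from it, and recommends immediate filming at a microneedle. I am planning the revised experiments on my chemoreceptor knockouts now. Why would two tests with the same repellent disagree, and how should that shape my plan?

They do disagree in *Helicobacter pylori*: TlpB knockouts make no band but flee a point source within seconds. Probably the bolus exhausts the buffer and acidifies the entire chamber before scoring, although banding could instead depend on slower adaptation, gradient shape or another TlpB signal. Early filming measures immediate escape in any of these cases.

Record the first 10–30 seconds at a needle steadily releasing a trace of HCl. Include combined knockouts, since redundant receptors mask single losses. Report as defective only those mutants that keep swimming near the tip while wild type flees.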